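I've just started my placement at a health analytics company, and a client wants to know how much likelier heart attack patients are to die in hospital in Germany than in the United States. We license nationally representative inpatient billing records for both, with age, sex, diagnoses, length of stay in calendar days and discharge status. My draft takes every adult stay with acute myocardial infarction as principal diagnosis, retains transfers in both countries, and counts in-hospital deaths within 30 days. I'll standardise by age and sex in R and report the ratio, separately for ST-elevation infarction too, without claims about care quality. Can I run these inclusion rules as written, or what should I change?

These files count billed inpatient stays, while the client is asking about patients who die in hospital. The draft works only if patients become stays in much the same way in both countries. Age and sex standardisation is appropriate, and restricting to the principal diagnosis sensibly limits incidental infarctions, but neither secures that correspondence.

The first gap is at the front door. An American patient who dies in the emergency department before formal admission generally leaves no inpatient record. In Germany, a comparable patient who dies shortly after arrival is more likely to be billed as an inpatient. Infarction deaths cluster in the first hours, so this could raise the German rate considerably with no difference in survival. The ST-elevation analysis offers no protection, since early deaths weigh heavily there. The missing American deaths cannot be recovered from these files, but comparing patients still in hospital after the admission day reduces the asymmetry, at the price of omitting real early deaths.

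Transfers create a second gap. A transferred patient can contribute two stays, the first necessarily ending alive. Retaining them in both countries dilutes each rate according to its own transfer frequency, so the errors need not cancel. Discharge status lets you drop the sending stay and keep the final outcome.

Longer German stays also leave more time for a death to occur in hospital. That belongs to the quantity requested, however, and needs no correction provided you do not call it overall 30-day mortality. Unmeasured severity would matter chiefly for the quality claims you are already avoiding.

Change two rules before running this. Exclude stays ending in transfer to another acute hospital. Then base the headline ratios on stays extending beyond the admission day, labelled accordingly, with same-day deaths tabulated separately by country. Unequal capture of emergency department deaths is a substantial risk to the all-stays ratio. I am fairly confident it would overstate Germany's excess, but these records cannot establish by how much.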